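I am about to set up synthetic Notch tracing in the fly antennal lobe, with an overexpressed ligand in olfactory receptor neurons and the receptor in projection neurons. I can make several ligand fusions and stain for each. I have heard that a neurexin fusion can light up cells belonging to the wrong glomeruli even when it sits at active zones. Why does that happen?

It can indeed label those cells, and the leading explanation is that some ligand lies outside synapses and activates neurons that merely touch the donor. The neurexin fusion is strong on axon shafts as well as at active zones, which fits that idea, although it might instead just present more active ligand. Untargeted ligand labels the wrong glomeruli strongly, and overexpressed syntaxin, Dpr10 and DIP-gamma fusions can mislabel too.

Synaptobrevin and syndecan fusions label uniglomerular neurons only in donor glomeruli, but can miss a glomerulus entirely. Both reach active zones just as neurexin does, so that overlap cannot choose among them. Findings also vary from lab to lab, which makes the following test necessary in your own flies.

1. Express synaptobrevin, syndecan and neurexin fusions separately in the receptor neurons of one glomerulus. VC1, driven by R28H10, should have one or two uniglomerular partners.
2. Express the receptor broadly in projection neurons, using a version with neuroligin's intracellular domain.
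3. In 10–20 lobes per ligand, count labeled uniglomerular neurons with dendrites inside and outside that glomerulus. Score driverless controls for background.
4. If outside labeling exceeds background, try switching domains or reducing the dose, then retest.
5. If known partners are absent, stain for the receptor, add a second ligand copy and recheck specificity. A second synaptobrevin copy can reveal a multiglomerular partner that one copy misses.
6. Run both synaptobrevin and syndecan in your circuit of interest, include known non-partners, and report how often each partner appears.

This selectivity applies to a few glomeruli and one receptor design, and the test cannot detect nonsynaptic labeling within the correct glomerulus. New partners therefore remain candidates until electron microscopy or paired recordings confirm them.

Start with synaptobrevin and syndecan, and keep whichever labels the expected cells with mismatches no higher than background.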